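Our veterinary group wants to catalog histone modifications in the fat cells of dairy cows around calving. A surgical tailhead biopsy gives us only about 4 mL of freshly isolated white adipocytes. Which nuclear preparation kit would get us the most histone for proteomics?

**Best answer:** Homogenize the intact, drained cells straight into 0.33 M sulfuric acid, trying equal volumes. Fat cells have little cytoplasm to remove, and preparing nuclei first can easily halve your yield, so you need no kit.

Skim the oil after a 10-minute spin at 250 × g. Rotate everything left, pellet included, for 2 hours, then clarify for an hour at 100,000 × g, all at 4°C. Recover histones from the liquid with 25% trichloroacetic acid.

This is extrapolated from human cells, so blot H3 in equal cell equivalents before and after extraction.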